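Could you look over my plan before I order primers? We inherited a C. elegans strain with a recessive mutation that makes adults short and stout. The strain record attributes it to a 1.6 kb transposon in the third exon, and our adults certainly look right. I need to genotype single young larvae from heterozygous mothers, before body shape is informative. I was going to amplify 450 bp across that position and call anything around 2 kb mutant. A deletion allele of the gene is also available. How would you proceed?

A PCR band reflects the DNA your animals actually carry, and a strain can have the right phenotype without having the lesion on its record. The fly allele ebony e^1 is a useful warning. Its annotated exon 2 insertion site can give a wild-type-sized product, so e^11, with a deletion of about 500 bp and no detectable protein, is the safer choice there. Results differ among laboratories, and your worms may be exactly as described, so check them first.

1. Amplify across the site from visibly mutant adults of a true-breeding line, beside wild type and a water blank. Allow enough extension time for 2 kb. This test matters more than anything that follows.
2. If the mutants give 450 bp, abandon that assay. It would call every larva wild type and be wrong for about three quarters of them. A transposon primer will not rescue it, because homozygotes would keep the 450 bp band and at best resemble heterozygotes.
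3. If the band is enlarged or missing, amplify and sequence a transposon junction. With the insertion confirmed, a three-primer assay is appropriate.
4. If the site fails and you only need loss of function, obtain the deletion allele. Locate its breakpoints with overlapping amplicons, sequence the shortened product, and put primers outside both ends. The mutant band will be the wild-type length minus the deletion.
5. If you must keep the original allele, sequence both parental strains and use a tightly linked polymorphism.
6. Test your chosen assay on single larvae of known genotype. Heterozygotes must show both alleles, since short products can dominate. Progeny of heterozygotes should approach 1:2:1.
7. If you change alleles, outcross about six times and confirm key phenotypes by RNAi. Assess loss of product by western blot where possible, because mutant mRNA can persist.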